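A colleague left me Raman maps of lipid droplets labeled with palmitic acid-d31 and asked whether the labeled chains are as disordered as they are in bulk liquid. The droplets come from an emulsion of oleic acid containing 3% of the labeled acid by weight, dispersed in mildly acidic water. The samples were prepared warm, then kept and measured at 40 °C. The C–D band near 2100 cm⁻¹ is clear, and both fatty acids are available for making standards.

These droplets consist of a little palmitic acid dissolved in warm oleic acid, so I can make a uniform reference from the very same material. Fatty acid standards run into trouble with palmitate-loaded cells, whose droplets can be ordered. Liquid blends cannot match that narrow band, and palmitic-rich blends probably mix incompletely. That case calls for the phospholipids DPPC-d62 and DOPC. At 3% and 40 °C, however, my palmitic acid stays dissolved, and the ordinary fatty acid standards are the right choice.

1. I will weigh out 1%, 3% and 5% palmitic acid-d31 in oleic acid, warm the mixtures until clear, and hold them at 40 °C. The outer two will show whether small concentration errors affect band shape.
2. I will measure about ten positions in each liquid with the settings used for the emulsion and confirm that they agree. I will also record the aqueous phase as background.
3. I will trim the reference spectra to 2000–2300 cm⁻¹, subtract their slopes and normalize them. The average at 3% becomes my template, y.
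4. Leaving out faint pixels, I will fit each droplet by least squares as αy + βb + γν + δ, with b the background, ν the wavenumber, and neither α nor β below zero.
5. I will examine the residuals and compare peak positions and widths, taking my tolerances from independently prepared standards.

If the droplets agree with the bulk liquid within that scatter, I will report no detectable difference in chain order. A reproducibly narrower band at lower wavenumber would indicate more order, and I would verify the stage temperature before interpreting it. Either conclusion concerns the labeled chains at 40 °C and is not a viscosity measurement. I can go ahead with the two bottles we already have.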